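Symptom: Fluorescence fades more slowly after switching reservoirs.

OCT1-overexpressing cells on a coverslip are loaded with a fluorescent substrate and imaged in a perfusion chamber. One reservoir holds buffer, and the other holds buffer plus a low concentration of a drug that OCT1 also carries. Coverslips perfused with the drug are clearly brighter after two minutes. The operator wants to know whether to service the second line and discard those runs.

Blaming the line could discard a real inhibition of efflux. It is natural to expect a second substrate to hasten washout, and only slightly when it is well below Km. Yet it can hold roughly twice as much probe in the cells by two minutes, even when it does not block uptake. Perfusion continually supplies drug, which may collect inside and interfere with export. That mechanism is unproven, and the size is poorly established beyond one drug pair.

To separate the causes, swap the reservoirs between lines and check that the drug does not itself alter fluorescence. Record from the moment of switching, every few seconds at first, and continue for ten minutes. Subtract background, normalize each trace to its starting value, and divide drug traces by buffer traces. Repeat with empty-vector cells, and confirm probe and drug content in lysates.

If extra retention follows the drug and requires OCT1, keep the runs. Before fitting rates, test ln(ratio) = (k_buffer − k_treated) × t. A jump followed by a plateau rules out simple single-exponential decay.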